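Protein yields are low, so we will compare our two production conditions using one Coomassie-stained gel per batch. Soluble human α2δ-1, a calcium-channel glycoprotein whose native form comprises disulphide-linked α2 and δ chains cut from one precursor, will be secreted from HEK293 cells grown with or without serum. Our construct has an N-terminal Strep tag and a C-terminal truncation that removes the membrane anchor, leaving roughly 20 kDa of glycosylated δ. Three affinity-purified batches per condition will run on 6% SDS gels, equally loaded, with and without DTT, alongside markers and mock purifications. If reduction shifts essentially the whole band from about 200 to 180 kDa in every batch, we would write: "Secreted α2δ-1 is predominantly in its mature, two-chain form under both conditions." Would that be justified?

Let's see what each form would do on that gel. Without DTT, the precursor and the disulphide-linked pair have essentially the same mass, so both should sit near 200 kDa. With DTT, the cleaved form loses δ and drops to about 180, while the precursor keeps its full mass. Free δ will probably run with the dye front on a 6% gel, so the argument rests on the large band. So I need to know whether that band could move without losing anything. A gel measures mobility, and DTT changes a chain's shape as well as releasing its partners. Opening internal disulphides usually slows a protein, which favours your reading, but that is only a tendency, and this is a large glycoprotein changing by a tenth. Coomassie can't tell me whether δ is still in the band, and an N-terminal tag would stay there either way.

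I couldn't get further by thinking about it. What limited experimental evidence shows for this kind of soluble α2δ-1 is that it can drop from about 200 to 180 kDa on reduction while remaining mostly one chain. The reason isn't known, and your truncation may behave differently, but six matching gels wouldn't distinguish the cases.

I'd save a little of each batch for a blot with a δ-specific antibody, with and without DTT, using a gradient gel that retains small chains. Strong δ signal in the reduced 180 kDa band would reveal precursor, even with a faint small band beneath it. Predominant cleavage would take most of that signal out of the large band.

So no, the shift wouldn't justify your sentence. Give the apparent sizes and leave processing open until you have the blot.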